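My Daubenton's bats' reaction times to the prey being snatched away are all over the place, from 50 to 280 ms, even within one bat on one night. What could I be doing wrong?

Possibly nothing, since bats do vary, but my first suspect is your time zero. I'd check these in order:

- The prey may move later than the trigger says, because of slack or stretch in the tether. Film 20 pulls at 240 fps or faster with a trigger LED in view. If the delay varies, tighten the line and time from visible movement.
- The snatch may fall at different stages of the approach. A bat only learns of it from the next echo, and call intervals shrink from tens of milliseconds to about five in the buzz. Time from the first call after movement, and trigger with a light barrier at a fixed distance.
- Your response criterion may catch ordinary changes or miss weak ones. Run it on trials without a snatch, and tighten it if it finds reactions there.
- Faint buzz calls may be dropping out or getting confused with water reflections. Inspect the spectrograms, and move a microphone closer if needed.

Start by plotting latency against the bat's distance at the snatch, then look closely at the five fastest and five slowest trials. A trend points to approach stage, while scoring errors often show in the extremes. If the spread survives these checks, treat it as real and report each bat's median and interquartile range.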